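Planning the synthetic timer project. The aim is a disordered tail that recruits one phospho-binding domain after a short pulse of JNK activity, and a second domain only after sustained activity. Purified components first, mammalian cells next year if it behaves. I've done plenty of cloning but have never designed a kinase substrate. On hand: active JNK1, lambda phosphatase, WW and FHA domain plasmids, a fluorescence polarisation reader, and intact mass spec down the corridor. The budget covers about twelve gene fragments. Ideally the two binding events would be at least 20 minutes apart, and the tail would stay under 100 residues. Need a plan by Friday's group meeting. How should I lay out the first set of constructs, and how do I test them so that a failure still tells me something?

I'd adapt the c-Jun N-terminal region, which already has fast and slow JNK sites. Use a fast serine for WW and a slow threonine for FHA, which requires phosphothreonine, and remove the other sites. Keep both about 13 to 43 residues downstream of the docking motif, since upstream sites may never finish. Within that range, serine versus threonine and flanking sequence seem to set rates far more than spacing, though this may not hold in your tail.

1. First check both domains against labelled phosphopeptides by polarisation. FHA must tolerate JNK's required +1 proline, and WW may bind both sites.
2. Order eight fragments: three with different slow-site flanks, one with that site moved to check spacing, two single-site knockouts, a double knockout and a docking mutant. Save four for redesign.
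3. Try 10 µM tail, 50 nM JNK1, 1 mM ATP and 10 mM magnesium, quenching aliquots with EDTA over two hours.
4. Measure mass and binding on each aliquot to separate phosphorylation failures from recognition failures.

Aim for tenfold different rates, then lower JNK1 to stretch the gap to 20 minutes. Finally, test resetting with lambda phosphatase.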